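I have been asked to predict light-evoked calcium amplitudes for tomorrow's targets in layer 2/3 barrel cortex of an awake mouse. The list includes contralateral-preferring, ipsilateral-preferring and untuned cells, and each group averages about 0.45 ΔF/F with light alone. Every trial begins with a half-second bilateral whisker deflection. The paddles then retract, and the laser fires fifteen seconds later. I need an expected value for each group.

Do I need different predictions according to tuning? That matters when light coincides with whisker input. Well-driven cells then reach about the sum of their separate responses, while untuned and oppositely tuned cells fall roughly 0.1 ΔF/F short.

My pulse arrives fifteen seconds after the deflection, by which time the evoked inhibition and calcium transient will have passed. The ordinary light-only calibration applies. I will predict 0.45 ΔF/F for all three groups and measure each response against the baseline just before the laser fires.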